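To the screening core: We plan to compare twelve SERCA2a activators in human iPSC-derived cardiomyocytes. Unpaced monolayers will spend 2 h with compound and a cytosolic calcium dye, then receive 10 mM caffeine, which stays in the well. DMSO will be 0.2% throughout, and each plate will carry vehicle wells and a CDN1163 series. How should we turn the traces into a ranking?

Solvent effects are the usual concern with these cells, but your matched DMSO takes care of that comparison. I would think harder about the reference drug, since it is tempting to make it the unit of measurement. A transient signal reflects both arrival and removal. If a reference also hinders removal, its response overstates the action you care about, and more selective compounds look weak beside it.

Here the caffeine peak reports stored calcium, while the decay mainly reports extrusion by the Na⁺/Ca²⁺ exchanger, NCX. In HL-1 cells, 2 h with CDN1163 raises the peak but also stretches half-decay from about 3 s to as much as 50 s with increasing dose, possibly by slowing NCX. Other activators raise the peak and stay at 3–5 s. We can only suspect the same in your cells, but it could cost you a good candidate.

Please pilot your highest CDN1163 dose against vehicle, recording 10 s of baseline and then at least every 2 s for three minutes. In the screen, use CDN1163 to show that the plate responds, without calling it 100%. Calculate ΔF as peak minus baseline and express it as a percentage of the same plate's mean vehicle ΔF. In every well, also time the fall from the peak to half of ΔF. Flag anything beyond twice the vehicle time, a provisional cutoff to adjust to your scatter, and rank on the unflagged doses.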